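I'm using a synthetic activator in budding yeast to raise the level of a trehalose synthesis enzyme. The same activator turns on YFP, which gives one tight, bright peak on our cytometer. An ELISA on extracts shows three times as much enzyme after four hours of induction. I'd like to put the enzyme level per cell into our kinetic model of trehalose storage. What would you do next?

I would put the enzyme itself through the cytometer. A tight YFP peak shows that the activator works in every cell, yet a different protein may build up in just a few. Your ELISA could read threefold either way.

Fix induced and uninduced cells grown exactly as for the ELISA, digest their walls, permeabilize them and stain for the enzyme. Gate single cells using a DNA dye, keeping the antibody-negative ones, and confirm antibody access with a housekeeping protein.

If the peak moves as a whole, use threefold. Otherwise, set a gate from the uninduced sample and measure the positive fraction, f. Responders average 1 + (3 − 1)/f times baseline, so f = 0.2 would mean elevenfold. That assumes similar sizes and starting levels, and it runs high if the negatives are weakly induced. Move the gate and bootstrap over independent cultures to gauge uncertainty.

Then simulate responders and nonresponders separately and weight their outputs by abundance. Flux can plateau in enzyme-rich cells, so simulating the average cell could overpredict storage.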